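Skimming, I'd have assumed that streptomycin, which stops chloroplast protein synthesis, must spare a leaf enzyme made elsewhere. Yet it slows that enzyme's clearance of the pigment zeaxanthin, apparently indirectly, perhaps because photosystem repair has stopped.

I'd have misread ranolazine too. Blocking late sodium current should shorten mouse cardiac action potentials, but this blocker prolongs them, probably by affecting additional currents. A cleaner drug shortens them. Neither streptomycin's nor ranolazine's effects stop at its advertised job.

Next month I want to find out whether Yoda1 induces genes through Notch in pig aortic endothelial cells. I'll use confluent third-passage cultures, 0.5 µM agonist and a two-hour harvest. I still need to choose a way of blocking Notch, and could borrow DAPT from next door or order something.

Whatever I choose, I'll be inferring a mechanism from a drug, and any coupled process it touches will be counted too. Here the bystander, like pigment clearance or those extra currents, may be calcium entry. In human cardiac microvascular cells, 10 µM DAPT takes about 30% off Yoda1's calcium response. If pig cells behave similarly, I could mistake weaker stimulation for Notch dependence.

A partial drop with DAPT alone therefore won't do. I'll order the ADAM10 inhibitor GI254023X, which at 5 µM suppresses Notch1 cleavage in the human cells without detectably reducing entry. I'll record fura-2 responses with each drug present, verify cleavage block at 30 minutes, and credit the pathway only if induction falls while calcium holds.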